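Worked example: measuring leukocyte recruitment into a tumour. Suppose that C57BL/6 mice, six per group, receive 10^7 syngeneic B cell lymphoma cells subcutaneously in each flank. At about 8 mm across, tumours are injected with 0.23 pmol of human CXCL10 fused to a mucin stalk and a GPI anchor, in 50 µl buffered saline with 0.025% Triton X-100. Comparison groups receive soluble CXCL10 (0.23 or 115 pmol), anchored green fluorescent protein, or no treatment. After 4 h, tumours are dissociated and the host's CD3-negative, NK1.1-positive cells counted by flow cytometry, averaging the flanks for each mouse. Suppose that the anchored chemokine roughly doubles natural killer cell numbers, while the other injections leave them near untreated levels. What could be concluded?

Let's first ask whether a human chemokine can work in this host. Human CXCL10 does activate mouse CXCR3, and any loss of potency would tend to shrink the response, so it could not create our doubling. Could it explain the soluble protein's failure? Both forms carry the same chemokine domain, and we gave up to 500 times more of the soluble one. Rapid diffusion and clearance are the likelier explanation.

Next, we might worry that the needle, Triton or anchor inflames the tumour. The detergent is near its critical micelle concentration and could injure some cells, but it amounts to only about 13 µg and is quickly diluted. Anchored green fluorescent protein, in the same vehicle, leaves counts near baseline, so these insults cannot account for the effect.

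We can conclude that the anchored CXCL10–mucin fusion roughly doubles intratumoural natural killer cells within 4 h, whereas soluble CXCL10 does not, even at a 500-fold molar excess. That is too soon for appreciable proliferation, so recruitment, possibly helped by retention, is the sensible reading. The result belongs to the whole fusion, since we have not separated the contributions of stalk and anchor or measured tumour control.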